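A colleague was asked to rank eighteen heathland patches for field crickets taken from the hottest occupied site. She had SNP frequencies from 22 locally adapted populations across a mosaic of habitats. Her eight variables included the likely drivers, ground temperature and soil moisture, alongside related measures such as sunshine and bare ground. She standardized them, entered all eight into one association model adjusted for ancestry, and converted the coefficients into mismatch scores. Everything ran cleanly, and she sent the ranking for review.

Refit the latent factor mixed model once per variable, then assemble the eight effect vectors into a single matrix. With only 22 populations, the combined model cannot dependably distinguish ground temperature from sunshine or bare ground. It will run without complaint, yet its unstable coefficients may order patches less accurately than simple environmental distance would. Individual fits do double-count overlapping effects, but that is likely the cheaper mistake when the drivers have been measured.

Keep the existing scaling for both populations and patches, use all L quality- and frequency-filtered SNPs, and take K from a genetic PCA. In LEA, loop over k with `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B`, where Y contains frequencies and X environments. Column-bind the results as B. A patch differing from the source by d has geometric offset dᵀBᵀBd/L, off-diagonal terms included, and smaller is better.

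This advantage has yet to be demonstrated in real releases. The revision should therefore show rankings from squared Euclidean distance and leading environmental principal components too, repeat them with each population withheld, and mark disputed patches as uncertain.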